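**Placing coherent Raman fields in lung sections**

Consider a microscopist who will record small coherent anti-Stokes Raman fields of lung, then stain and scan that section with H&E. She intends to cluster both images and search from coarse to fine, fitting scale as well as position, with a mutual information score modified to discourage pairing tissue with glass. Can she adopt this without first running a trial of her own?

Yes, because this combination works for such images of lung, even without systematic identification of spectral background. The penalty's separate benefit is unproven, but she is using the whole procedure. Ordinary mutual information (MI) can peak over empty slide despite a dedicated background class. The restricted form is MI + m·log(1−α) + b·log(1 + αm/b), where b is the share of pixels labeled background in both images and m the share so labeled in only one. The final term vanishes at b = 0. She should set α = 0.25 and maximize this score.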